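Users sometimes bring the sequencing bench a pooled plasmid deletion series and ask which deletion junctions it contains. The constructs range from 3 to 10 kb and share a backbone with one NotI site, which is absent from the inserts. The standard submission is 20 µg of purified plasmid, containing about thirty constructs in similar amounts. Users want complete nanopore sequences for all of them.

Mixed lengths need special handling when only tens or hundreds of molecules must be amplified into a library. In that case, four ten-cycle PCR rounds with cleanups between them can supply enough DNA while retaining long products. A 20 µg submission already exceeds the library requirement, so use the standard ligation workflow without amplification.

1. Digest 2 µg with NotI. One cut gives each plasmid ends for adapter ligation while keeping its sequence in one piece.
2. Check an aliquot on a gel and bead-purify the rest. Uncut circles cannot accept adapters, and digestion components can hinder later steps.
3. Measure the DNA and calculate fmol ≈ 1,515 × ng / mean length in bp. Ligation depends on the number of ends, so match the kit's molar input.
4. Repair the ends, ligate adapters, and wash with the buffer that retains all fragment sizes. This protects the smallest constructs.
5. Sequence with a length filter below 3 kb, group reads by junction, and build a consensus for each group. Combining reads corrects most random errors.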